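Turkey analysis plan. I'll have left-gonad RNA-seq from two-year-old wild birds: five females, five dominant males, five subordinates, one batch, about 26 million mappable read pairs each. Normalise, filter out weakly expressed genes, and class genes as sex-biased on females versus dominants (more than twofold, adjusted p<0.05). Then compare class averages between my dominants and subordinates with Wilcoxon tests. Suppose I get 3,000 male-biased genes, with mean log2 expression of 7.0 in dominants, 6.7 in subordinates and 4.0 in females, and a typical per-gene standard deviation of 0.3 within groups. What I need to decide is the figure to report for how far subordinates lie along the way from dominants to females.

Selecting genes on a measured difference favours those whose noise happened to enlarge that difference. Because the dominants help define the male-biased class and the subordinates do not, the dominant mean will be slightly inflated, and subordinates could look shifted towards females even if the two kinds of male were identical.

How much of my 0.3 gap could that explain? With a standard deviation of 0.3 and five birds, each group mean has a standard error of about 0.13, and the dominant–female difference has one of about 0.19. Selection only matters for genes within a few tenths of the cutoff of 1 log2 unit. My class averages a difference of 3, so most members would qualify whichever way their noise fell. Even if a fifth were borderline and each had its dominant mean inflated by 0.1, the class average would move by only about 0.02. That is roughly half a percentage point in the final figure, so the direct calculation stands.

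The dominant–subordinate gap is 7.0 − 6.7 = 0.3, and the dominant–female gap is 7.0 − 4.0 = 3.0, giving 0.3/3.0 = 0.10.

I will report that, for male-biased genes, subordinates lie about 10% of the way from dominants to females on the log2 scale. This corresponds to expression about 19% lower than in dominants, compared with eightfold lower in females.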